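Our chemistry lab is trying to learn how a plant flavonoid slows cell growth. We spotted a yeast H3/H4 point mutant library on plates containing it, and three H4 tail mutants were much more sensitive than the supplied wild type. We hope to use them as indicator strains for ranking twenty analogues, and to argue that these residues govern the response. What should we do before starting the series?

The standard follow-up is a replicated dose series on the same stocks, but that only measures those stocks more precisely. You could end up ranking analogues against an unknown background mutation. Pronounced drug sensitivity can disappear when a histone allele is remade, while other remade mutants prove sick without any drug.

Put your effort into new indicator strains. Have each marked allele integrated at one H3-H4 locus in a clean haploid, confirmed by junction PCR and sequencing, and combined with a deletion of the remaining locus. Have the wild type made by the same route. Freeze several independent isolates, then compare them on flavonoid and solvent-only plates. A plasmid swap is quicker, but variable copy number means it cannot rule a hit out.

Check DNA content by flow cytometry against known haploids and diploids, both for the new isolates and for anything you cross. Library strains can become diploid and still mate, leaving you with mostly dead spores.

Start the analogue series with mutants whose sensitivity reproduces and is inherited with the allele.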